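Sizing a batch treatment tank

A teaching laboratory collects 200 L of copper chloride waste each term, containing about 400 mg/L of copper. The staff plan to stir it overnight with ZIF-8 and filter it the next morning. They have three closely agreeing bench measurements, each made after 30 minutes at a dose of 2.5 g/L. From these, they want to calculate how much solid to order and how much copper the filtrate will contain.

Base the order on uptake measured after the concentration has stopped changing. ZIF-8 can capture copper quickly and then release some, probably because binding is weak and the framework collapses. Under conditions like these, final uptake may be 20–25% below a repeatable 30-minute value, even with sorbent in excess. If early removal is nearly complete, that loss can more than double the copper in the filtrate. Findings differ among laboratories, so test the actual waste.

Filter samples at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours. Plot dissolved copper against time, looking for a rise beyond replicate scatter. Once several successive late points agree within error, calculate q = (C₀ − Cₑ)V/m from the initial and plateau concentrations, solution volume and initial sorbent mass.

The plateau concentration predicts the filtrate at that dose. If it meets the disposal limit, scale up at the same dose, which requires 500 g. Otherwise, repeat the series with more solid, since uptake depends on the copper-to-sorbent ratio.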